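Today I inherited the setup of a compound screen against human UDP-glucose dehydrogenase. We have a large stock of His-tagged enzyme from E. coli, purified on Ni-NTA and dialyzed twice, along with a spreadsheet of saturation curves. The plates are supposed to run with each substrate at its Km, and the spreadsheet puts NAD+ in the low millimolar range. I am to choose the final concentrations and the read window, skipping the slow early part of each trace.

I cannot design plates around those numbers yet. A slow start and a high NAD+ Km are what I would expect from UDP-4-keto-xylose, an inhibitor that comes along from the bacteria and stays bound through dialysis or gel filtration. Reading later does not fix the inflated constants. I could end up using ten times too much NAD+ and missing compounds that compete with it.

I will reload the stock and run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, over it until the A260 peak has come and gone. That buffer must contain no glycerol, which would tie up borate and acidify it. The procedure is established on cobalt and should work on nickel, but I will check the washes for escaping protein.

After imidazole elution and dialysis, I want two checks. A boiled and cleared sample at about 7 mg/mL should show almost no absorbance at 262 nm. The native enzyme should also start promptly, lagging again after a five-minute preincubation with 1 µM UDP-xylose. Fresh saturation curves will then set my plate concentrations.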